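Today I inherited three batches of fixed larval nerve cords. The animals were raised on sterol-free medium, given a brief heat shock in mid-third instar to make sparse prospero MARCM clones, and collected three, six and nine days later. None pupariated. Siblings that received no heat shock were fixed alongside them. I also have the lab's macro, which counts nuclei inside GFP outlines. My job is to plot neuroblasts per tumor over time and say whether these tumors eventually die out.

A clone's genotype is permanent, but its fluorescence lasts only while the reporter is expressed. By about a week, neuroblasts like mine divide rarely, and many are GFP-negative yet Miranda-positive. The macro would discard them and could draw a convincing decline without one cell dying.

So my outlines must come from Miranda. I will stain for it alongside GFP, DNA and phospho-histone H3, scan entire cords, and hide the green channel while counting. Each group of extra Miranda-positive cells touching in three dimensions counts as one tumor, even if it proves wholly unlabelled. Nuclear Miranda qualifies. The siblings will show me where solitary normal neuroblasts sit, which matters because those also shrink and sprout extensions with age.

Afterwards I will calculate f = green cluster neuroblasts / all cluster neuroblasts for each day. Level totals with falling f would mean fading label, with scarce mitoses supporting quiescence. Falling totals would need tests for death and differentiation.

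Lineage tracing has not validated this grouping, so I need matching counts at day three and cluster-free siblings.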